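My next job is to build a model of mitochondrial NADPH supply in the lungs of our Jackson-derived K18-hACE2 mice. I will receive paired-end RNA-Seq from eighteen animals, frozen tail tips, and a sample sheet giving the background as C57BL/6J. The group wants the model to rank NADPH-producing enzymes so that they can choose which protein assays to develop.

Ordinarily I would load a C57BL/6J model and set NNT to zero, but that trusts the label to predict a protein. Whole cohorts of this line can express the Nnt exon that C57BL/6J lacks. I could remove a real NADPH source from all eighteen mice and distort the entire ranking.

So genotype comes first. I will pull exons 2 and 9 from a full-length transcript and have BBDuk find exact 31-base matches in each library, counting a pair once whichever mate hits. Exon 2 survives the deletion, so plenty of it with no exon 9 points to two deleted copies. Solid counts for both point to an intact allele.

Could a zero just mean shallow sequencing? I will multiply that animal's exon 2 count by the exon 9 to exon 2 ratio from comparably prepared carriers, then halve it for heterozygosity. I want comfortably more than five expected pairs.

The tail DNA will settle weak zeros and confirm positives and their zygosity. I will then keep the NNT reaction for carriers and remove it only for deletion homozygotes.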